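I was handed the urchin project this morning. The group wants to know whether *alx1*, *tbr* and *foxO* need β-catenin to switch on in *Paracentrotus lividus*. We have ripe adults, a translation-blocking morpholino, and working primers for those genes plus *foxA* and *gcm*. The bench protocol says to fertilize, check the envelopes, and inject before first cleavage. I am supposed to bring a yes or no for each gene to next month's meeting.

Ordinarily I would inject zygotes, confirm animalization, and call any unchanged gene independent. That would mislead me here. β-catenin translation surges at fertilization, and the morpholino cannot touch finished protein. About 20 minutes of synthesis brings skeletogenic transcripts to roughly control levels, although blocking from the outset abolishes them. The embryos become animalized either way, so their appearance would give me no warning.

My plan is as follows.

1. I will inject unfertilized eggs, which matters more than anything else. Siblings will be blocked 20 minutes after fertilization or left uninjected.
2. To map timing, I will load other eggs with morpholino paired to a complementary photocleavable oligonucleotide. I will free it with 365 nm light before fertilization, at 20 minutes, or at intervals through blastula stages.
3. I will confirm that release before fertilization matches the plain morpholino and silences a reporter bearing the target site. I also need irradiated uninjected and unirradiated injected controls, allowing for late gastrulation in a sizable minority of the latter.
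4. I will sample at about 10 and 15 hours to distinguish activation from maintenance.
5. I will measure all five genes. After the 20-minute block, *foxA* and *gcm* should fall below half of control, showing that the reagent works.
6. I will examine *tbr* in situ, because that block should leave fewer, patchy cells that fail to ingress, which pooled RNA can hide.

Any gene lost only with the earliest block gets a yes. The first release time that gives normal expression sets an upper bound on the production it needs.

The timing evidence is thin, and a twofold cutoff can miss modest reductions. It also comes from photorelease, so I will check that direct injection agrees at our culture temperature. My answer will concern how long the protein must be made, since it may act in nuclei for longer.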